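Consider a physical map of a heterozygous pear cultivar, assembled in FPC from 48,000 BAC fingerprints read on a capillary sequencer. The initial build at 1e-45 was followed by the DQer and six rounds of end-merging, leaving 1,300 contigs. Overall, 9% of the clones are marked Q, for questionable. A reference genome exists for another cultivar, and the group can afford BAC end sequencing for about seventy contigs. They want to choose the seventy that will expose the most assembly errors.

The choice follows from how joins arise. FPC links clones that share more bands than chance would explain. True overlaps do this, but repeats or duplications may do it too, fusing unrelated regions even in a stringent initial build.

FPC must then fit bands from two regions into one linear order. Clones that fit badly are labelled Q, so such a chimera tends to be rich in them.

The DQer only retries contigs at stricter cutoffs. A false join with strong band sharing passes again and keeps its Q clones. Most such joins can survive even 1e-60, and because they predate end-merging, an audit of weak merges overlooks them. The useful signal is therefore what remains after DQing:

Q fraction = Q clones in the contig / total clones in the contig.

Poor fingerprints also produce Q clones, so the verdict needs independent evidence. This gives the procedure.

1. Rank final contigs by Q fraction, starting above roughly 20%, or twice the map average. Discount tiny contigs with one Q clone.
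2. Add contigs with markers from different linkage groups, Q-rich ones first, plus some late merges and random low-Q contigs.
3. Align repeat-masked BAC ends from along each contig. Keep unambiguous, consistently oriented pairs within about twice the mean insert length.
4. Call a chimera when at least two clones anchor to each of two chromosomes, and look also for distant clusters within one chromosome. Allelic clones share one interval and do not count.
5. If just one clone disagrees, remove it or correct its marker assignment, and keep the contig.
6. Rebuild confirmed chimeras more strictly, split survivors manually by their anchors, and verify that each piece maps to one region.

The argument does not derive the 20% threshold, which rests on little evidence, and results differ between labs. Compare confirmation rates in the high-Q and random samples, then adjust the threshold or widen the search.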